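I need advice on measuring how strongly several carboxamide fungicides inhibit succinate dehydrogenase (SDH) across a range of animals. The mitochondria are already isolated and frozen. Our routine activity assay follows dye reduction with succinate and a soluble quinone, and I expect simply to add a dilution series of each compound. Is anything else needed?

Your soluble quinone competes with these fungicides, weakening their apparent effect, perhaps unequally across animals. Omit it and let endogenous quinone carry electrons in a succinate:cytochrome c reductase assay.

Bring all samples to comparable uninhibited SDH activity. With cyanide and rotenone present, preincubate with 10 mM succinate and then inhibitor. Track reduction of 50 µM cytochrome c at 550 nm, subtract a malonate blank and fit the IC50.

For every compound and species, check complex III by substituting 20 mM glycerol-3-phosphate, which bypasses SDH. Attribute inhibition to SDH only if this route is much less sensitive.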